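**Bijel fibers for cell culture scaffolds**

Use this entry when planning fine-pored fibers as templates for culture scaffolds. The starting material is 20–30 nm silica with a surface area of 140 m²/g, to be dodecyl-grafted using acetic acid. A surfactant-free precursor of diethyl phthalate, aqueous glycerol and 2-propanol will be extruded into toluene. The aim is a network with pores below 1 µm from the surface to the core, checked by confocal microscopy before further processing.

1. **Calculate the silane.** Moles equal target fraction × silica mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², 13% grafting takes 0.12 mmol per gram. Loading matters: at pH 7, 7% produces macrovoids and 20% produces coarse structures.

2. **Graft and wash.** React in ethanol, water and acetic acid at 70 °C, then wash three times with water. Measure the pH, which will still be about 3.

3. **Raise the aqueous dispersion to pH 8 with 0.1 M NaOH.** This step has the greatest effect. Particles taken directly from the washes into alcohol give irregular pores as large as 10 µm, whereas adjusted particles give pores below 1 µm. Stopping at pH 7 leaves a core with pores several micrometers wide, so reserve that value for 17% grafting. Add the base gradually, as silica dissolves above pH 10.

4. **Exchange the solvent.** Centrifuge and redisperse in 2-propanol twice to replace the water, ending at 30–40 wt% solids.

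5. **Mix and extrude.** Use 16 wt% particles in 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume, which is near the critical composition. Count the alcohol in the particle stock toward the total. Extrude into toluene.

6. **Prepare an imaging sample.** For this sample only, replace the toluene with hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red. Fibers can fall apart in plain hexane.

7. **Measure from center to edge.** A fine outer layer can conceal a coarse interior. Do not substitute contact angles on dried films, which look much alike for acidic and adjusted particles.

8. **Decide on the batch.** Aligned water cavities remain even with the correct preparation. Accept the fibers if the network around those cavities is sub-micrometer all the way across.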